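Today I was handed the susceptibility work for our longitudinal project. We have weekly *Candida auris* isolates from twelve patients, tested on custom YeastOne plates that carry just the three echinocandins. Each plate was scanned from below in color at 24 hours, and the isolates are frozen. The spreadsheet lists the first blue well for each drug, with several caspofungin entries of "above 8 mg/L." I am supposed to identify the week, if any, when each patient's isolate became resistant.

I can't date resistance from those entries. The custom layout uses the same metabolic dye, so inhibited wild-type cells could keep a caspofungin row pink just as an *FKS1* mutant would.

My main job is to reopen every all-pink caspofungin scan and compare the deposits with the drug-free control. I'll take the lowest concentration with roughly half the growth, disregard its color, and label it a growth endpoint. It stays off-scale only if no well qualifies. If the scans hide the deposits, I'll retest and use a magnifying mirror.

Rows that change color keep their first purple or blue well. Micafungin and anidulafungin stay on color too, because growth reading could conceal mutants. When either exceeds 0.25 mg/L, I'll sequence *FKS1* in that isolate and the preceding one.

That cutoff is only a screen with thin support, and this reading is off-label and unproven on scans. I'll first have two blinded readers score known mutants and wild types, including all-pink ones, and check them against genotype and reference microdilution.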